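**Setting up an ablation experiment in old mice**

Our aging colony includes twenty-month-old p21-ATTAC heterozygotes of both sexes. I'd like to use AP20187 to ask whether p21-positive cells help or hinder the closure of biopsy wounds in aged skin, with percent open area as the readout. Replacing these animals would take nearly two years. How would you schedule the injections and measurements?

Test the early window first, and measure cell loss as well as closure. Give 2 mg/kg AP20187 or vehicle intraperitoneally 3 hours before the biopsy, then record area at baseline and on days 1–3. Reserve a second, full-sized cohort for p21 immunostaining 24 hours after dosing. Count the dermis and epidermis independently, as a partial loss may show only in the dermis.

It is tempting to wait a few days for senescence. In young adult males, however, injecting on day 3 makes no significant difference through day 6, while pretreatment delays early closure in homozygotes. Heterozygotes show no significant delay even with pretreatment. Not every lab gets the same results, and old skin could respond differently, even healing faster, so treat timing and genotype as risks to check in your animals.

If your heterozygotes show clear dermal depletion, carry on with them. If it is weak, try age-matched homozygotes on that regimen, from a collaborator if necessary. If neither depletes, review group size, drug, dose, delivery and staining. Commit to aging a homozygous colony if homozygotes deplete clearly more.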